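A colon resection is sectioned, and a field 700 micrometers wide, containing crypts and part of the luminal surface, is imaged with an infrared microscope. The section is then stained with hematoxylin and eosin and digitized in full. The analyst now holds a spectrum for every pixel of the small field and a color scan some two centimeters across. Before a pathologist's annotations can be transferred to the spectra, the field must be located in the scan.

The choice of score matters most. Mutual information (MI) between clustered images rewards any consistent pairing of labels, including mucosa with glass. Although uniform glass scores zero, windows mixing glass and tissue can outscore the correct position, whose signal may be weak. This remains true when background has its own class. Restricted mutual information (RMI) adds a soft penalty on tissue–background pairs without prescribing which tissue clusters correspond.

1. Assign label 0 to background in each image. Threshold the integrated absorbance of the raw spectra, because scattering correction normalizes spectra and disguises empty pixels. In the scan, subtract the estimated glass color in optical density space and mark the pixels that are nearly white.

2. Bring the images to one pixel size and cluster each foreground by k-means. Eight spectral and ten stain clusters are reasonable starting values.

3. For each placement, obtain MI from the joint frequencies of all labels, including 0. Record b, the proportion of pixels that are background in both images, and m, the proportion that are background in only one.

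4. Choose the placement with the greatest RMI = MI + m·log(1−α) + b·log(1 + αm/b), initially with α = 0.25. Keep one logarithm base, and take the final term as zero if b = 0.

5. Where rotation or scaling makes exhaustive search impractical, evaluate a coarse grid and repeatedly halve its spacing near high scores, without altering the images. Derive each parameter's first spacing from the peak width of the field registered against itself.

Accept the result only if individual crypts coincide, m is small, and the position survives different cluster counts and α values between 0.2 and 0.4. If spectral background cannot be identified, the penalty merely discourages landing on glass, and fields with open lumens need close inspection. The procedure is untested for serial sections and nonlinear deformation.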